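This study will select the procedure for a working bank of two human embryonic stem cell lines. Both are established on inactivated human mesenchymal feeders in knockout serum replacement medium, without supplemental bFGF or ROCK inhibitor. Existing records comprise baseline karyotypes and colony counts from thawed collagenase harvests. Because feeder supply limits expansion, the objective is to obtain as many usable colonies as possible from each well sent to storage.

The primary comparison will be Accutase single cells against collagenase clumps. We expect single cells to yield more colonies under these culture conditions, so defaulting to clumps could waste material. Prior evidence is slight, and no effect size is assumed.

Matched wells will be assigned to each harvest. Accutase suspensions will be strained, and all material will be frozen at one well per vial by the same DMSO procedure. Each vial will seed three wells of fresh mesenchymal feeders at one twelfth per well. Neither arm will receive bFGF, which inhibits single-cell recovery on these feeders and could hide the benefit.

The endpoint is colonies per harvested well, calculated as twelve times the mean day-12 count of undifferentiated, alkaline phosphatase-positive colonies. Percentage survival will not decide the choice, because numerous cells with poor odds can outproduce a few clumps. Lines will be analyzed separately, with independent freezes as replicates.

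Single cells will be adopted if yield is consistently higher and recovered cultures retain normal karyotypes and pluripotency markers. Differences will be attributed to the whole procedure, since enzyme and aggregate size change together.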